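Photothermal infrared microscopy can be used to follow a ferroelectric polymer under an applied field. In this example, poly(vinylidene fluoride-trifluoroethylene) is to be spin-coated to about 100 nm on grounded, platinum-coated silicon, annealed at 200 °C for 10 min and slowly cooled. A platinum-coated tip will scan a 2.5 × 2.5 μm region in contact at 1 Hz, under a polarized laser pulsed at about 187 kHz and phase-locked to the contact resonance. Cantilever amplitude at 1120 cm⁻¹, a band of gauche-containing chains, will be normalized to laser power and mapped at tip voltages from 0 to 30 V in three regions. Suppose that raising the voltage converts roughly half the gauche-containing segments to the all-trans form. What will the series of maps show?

I start from what makes the cantilever move. Absorption at 1120 cm⁻¹ heats the polymer, and its pulsed expansion drives the contact resonance. With laser power normalized, the amplitude should roughly follow the amount of absorbing gauche material beneath the tip. Thirty volts across 100 nm is nominally 300 MV/m, a strong field, and because the same tip applies the field and senses the expansion, the converted and probed volumes should overlap substantially.

Could mechanics or noise produce the contrast instead? Stiffness and contact area vary across an annealed, semicrystalline film, and bias adds electrostatic loading. However, the phase lock follows shifts in resonance frequency, removing the main source of false contrast. Changes in damping remain, but they would have to nearly double the response to hide a halving of absorption. I would expect them to add grain-scale texture and alter the size of the decline. Random noise would not give a consistent voltage trend in three regions.

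I also wonder about a direct electrical contribution. A steady bias gives mainly a static force, with no drive of its own at 187 kHz. Pulsed heating can modulate that force through the film's permittivity and polarization, and field-induced dipole rotation can change absorption of polarized light. These effects could distort the proportionality at high voltage, but I have no particular reason to expect them to cancel so large a loss of absorbers.

I therefore expect the maps to dim progressively as voltage rises, most strongly where gauche-rich material converts, while areas that were already all-trans change little. The gauche-related signal should fall to roughly half its initial value, with a smaller drop in total amplitude if overlapping absorption or unconverted material contributes. I would read this as field-driven loss of gauche conformations, without treating the amplitude ratio as an exact conversion fraction.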